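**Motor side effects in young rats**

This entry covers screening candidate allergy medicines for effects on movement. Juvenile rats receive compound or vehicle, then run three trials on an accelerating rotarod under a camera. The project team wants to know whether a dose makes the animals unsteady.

1. Note when each rat first rides a complete turn while clinging, and keep the clock running. Ending there would hide a drug effect on hanging on.
2. Count every such turn until the fall or 300 seconds. Flag trials with no turns or no fall, since zeros and ceilings affect the analysis.
3. Split total time at the first turn into walking time and remaining time. Without a turn, it is all walking. Fall time alone could make a drug that relaxes muscles appear to disturb coordination.
4. Compare all three times and the counts by treatment and sex, with trials as repeated measures. The two component differences sum to the total difference, which locates the effect.
5. Read shorter walking as consistent with unsteadiness. Earlier falls with fewer turns and preserved walking suggest reduced grip or motivation. Check that the walking confidence interval excludes a meaningful loss, and check weight and grip strength before claiming weakness.
6. Review the footage for how often your rats cling, because this reasoning comes from limited mouse evidence. If they almost never rotate, fall time suffices.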